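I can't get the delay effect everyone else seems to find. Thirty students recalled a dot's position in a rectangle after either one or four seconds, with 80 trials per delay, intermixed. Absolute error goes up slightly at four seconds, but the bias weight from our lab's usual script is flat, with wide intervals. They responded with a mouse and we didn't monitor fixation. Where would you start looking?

I'd start with how the script estimates the weight. Wide intervals mean you may have an imprecise estimate of a real effect, and your small rise in error suggests any change in bias will be small too.

Map the mean error vectors to see where responses are pulled, then plot signed error toward those places against distance from them, for each delay. A steeper slope at four seconds points to the script. Then simulate your design with weights of, say, 0.10 and 0.15, and see how often the script detects the difference.

In order of likelihood, I'd consider these causes:

- The fit is too flexible. Prototype positions and weights trade off, so share prototypes across delays and fit one mixed model with random slopes by participant. Read the interval on the within-person difference, as separate intervals can hide it.
- The delays are too similar. Much of the bias can be present by one second, so try 0.3 versus 8 seconds, with a brief mask.
- Students are marking the spot with the cursor or their eyes. Hide the cursor until response, reset its position, and require central fixation, checked by webcam if necessary.
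- The script assumes one prototype per quadrant. There can be more attracting regions, spread toward edges and corners, so four points may dilute the weight even if moved to the corners. If the residuals show a spatial pattern, compare delays along the smoothed error field, estimated from the other students with delays pooled.
- Targets sit too near the attractors, where there is little pull to measure. Move them to where your map shows a strong, consistent pull.

If simulation shows the design is too weak, report this result as inconclusive and use the simulation to size the rerun.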